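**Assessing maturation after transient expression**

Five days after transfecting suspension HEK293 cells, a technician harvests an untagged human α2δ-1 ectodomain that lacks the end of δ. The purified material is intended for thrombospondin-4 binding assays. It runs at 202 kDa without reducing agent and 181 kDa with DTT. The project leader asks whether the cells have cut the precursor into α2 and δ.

Most people would subtract the two sizes and attribute the difference to δ. However, mostly uncleaved ectodomain shows a similar drop, for unknown reasons, so the subtraction establishes nothing about processing.

Instead, immunoblot both samples for δ and measure their intact masses by MALDI-TOF. If the reduced main band still carries δ, and the two masses differ by far less than δ's roughly 11 kDa plus glycans, the preparation is mostly uncleaved. That is the likely outcome here, although minor cleavage is possible. Uncleaved material still binds thrombospondin-4 and can serve in the planned assays.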